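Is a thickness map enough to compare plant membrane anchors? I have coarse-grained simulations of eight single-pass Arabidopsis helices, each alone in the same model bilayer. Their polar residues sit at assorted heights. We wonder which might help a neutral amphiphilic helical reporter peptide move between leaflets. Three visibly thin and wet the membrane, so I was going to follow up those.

Keep the other five for now. Thinning and wetting highlight polar residues partway into a leaflet. One at the midplane can leave both looking ordinary while lowering the density of lipid tails in the core, and that loss itself makes crossing easier.

Run polyleucine in your bilayer as a baseline. Give every system replicas of at least a microsecond, and drop anchors that stop spanning the membrane. Then average two counts in cylinders centered on the helix at the midplane. For tail beads, use a radius of 2.0 nm and a half-height of 0.5 nm. For water, use 2.5 nm and 2.0 nm.

Rank mainly by tails lost relative to baseline, and settle close calls by water gained. The signal may be just a few percent, so prefer deeper polar residues when replicas cannot resolve it.

These cutoffs need rechecking for your lipids, and neither count sees direct attraction, which matters if your anchors differ in aromatics. Experience across groups is mixed, so compute crossing free energies for your leaders and your wettest anchor.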